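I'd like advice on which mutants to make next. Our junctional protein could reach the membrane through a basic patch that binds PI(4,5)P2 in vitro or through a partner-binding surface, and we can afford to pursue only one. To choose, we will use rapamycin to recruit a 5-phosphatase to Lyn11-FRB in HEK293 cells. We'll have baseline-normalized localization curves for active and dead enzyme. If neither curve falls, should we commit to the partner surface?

Don't drop the basic patch on those curves alone. In COS-7 cells, simply expressing Lyn11-FRB reduces the membrane pool of at least one peripheral protein. Whether yours behaves that way in HEK293 is unknown, and your design would hide it, since both curves come from anchor-containing cells and both start at 100%.

Image your protein with and without the anchor before any rapamycin, keeping expression, total DNA and timing equal. Compare raw scores of 100 × M/(M + C), where M and C are mean membrane and cytosolic intensities. A lower score with the anchor makes flat curves inconclusive. An unchanged score, well above free EGFP's, makes them evidence about brief retention, which still allows a lipid role in recruitment.

Follow flat curves with 14 hours of constitutively active 5-phosphatase IV and no anchor, alongside inactive enzyme and protein alone. In separate wells, verify that a PI(4,5)P2 reporter leaves and a phosphatidylserine reporter stays. Hold the order until then, and keep the basic patch in contention if only the active enzyme displaces your protein.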